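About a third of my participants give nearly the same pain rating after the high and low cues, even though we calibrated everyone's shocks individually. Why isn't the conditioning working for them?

A third showing little effect is common in pain conditioning, so nothing may be wrong. Calibration matches intensity, but people still differ in learning. Check these in order:

1. The shocks may have felt too similar. If conditioning ratings barely differ, recalibrate to about 3 and 7 out of 10, rechecking just beforehand.
2. They may have missed the pairing. If expectancy ratings don't separate the cues, explain their meaning or add trials.
3. The effect may have faded. If it appears only in early test trials, intersperse reinforced ones.

If they felt and expected the difference, they probably just rely more on the sensation itself. Keep them in the analysis, since excluding nonresponders inflates the effect.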